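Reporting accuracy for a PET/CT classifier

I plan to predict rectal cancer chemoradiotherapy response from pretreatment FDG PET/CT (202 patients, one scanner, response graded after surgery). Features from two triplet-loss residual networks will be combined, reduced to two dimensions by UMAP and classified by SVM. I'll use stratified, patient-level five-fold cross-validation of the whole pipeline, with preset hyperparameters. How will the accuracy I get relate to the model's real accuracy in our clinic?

The signal begins with an FDG molecule that circulates after injection, enters a tumour cell and is phosphorylated and trapped. During the uptake wait and the transfer to the scanner, the cell continues accumulating tracer, and it has not yet met any chemoradiotherapy. It is therefore measured in the pretreatment state that the classifier will encounter in practice. Differences in waiting time and blood glucose alter its brightness, but that ordinary variation is already represented in the cohort. It would bias the estimate only if future preparation or scanning changed systematically, which is unlikely on the same scanner and protocol.

The more obvious concern is that two deep networks could memorise quirks of about 160 training patients. They may well do so, but each held-out patient's images play no part in fitting the networks, UMAP or SVM, and are only passed through the fitted pipeline. Memorised quirks therefore earn no systematic credit, and overfitting shows up as lower cross-validated accuracy. Inflation would require information to cross between folds or settings to be chosen from the test results. Patient-level splitting, refitting the whole pipeline and presetting hyperparameters close those routes. Features peculiar to this clinic could limit performance elsewhere, but should persist locally.

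The cross-validated accuracy should thus be an approximately unbiased estimate for similar future patients in the same clinic. If anything, it will be slightly pessimistic, because each fold trains on 80% of the data while the final model uses all 202 patients. Sampling uncertainty will probably exceed that bias. At an accuracy of 80%, a rough 95% margin is six percentage points either way, and somewhat more once training variability is included. The figure can be reported as the expected local accuracy, alongside its interval, sensitivity, specificity and the accuracy of always predicting the commoner outcome.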